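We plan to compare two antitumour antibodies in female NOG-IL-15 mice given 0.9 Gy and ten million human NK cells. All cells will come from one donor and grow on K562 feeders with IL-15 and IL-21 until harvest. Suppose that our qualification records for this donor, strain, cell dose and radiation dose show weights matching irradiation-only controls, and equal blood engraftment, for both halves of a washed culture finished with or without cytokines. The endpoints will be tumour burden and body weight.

Cells will remain in cytokines until harvest, and the antibodies will be compared in the usual way.

We considered whether the culture schedule could distort the weight endpoint. In irradiated NOG-IL-15 mice, freshly stimulated NK cells can produce a short-lived loss at 24–48 hours, which is severe with certain donors. A wash followed by 2–4 cytokine-free days prevents it while preserving engraftment. Experience is not uniform across laboratories, so each should test the effect on its own material.

The qualification records assumed above are that test. They cover the donor, host and doses to be used here, and leave no excess weight loss to prevent and no engraftment to gain. We would repeat the test before changing any of those conditions.

Mice will be randomised to antibody, with each cell batch distributed evenly across arms, and weighed daily under the normal welfare limits. We will compare tumour burden and percentage weight change between arms, adjusting for batch. The existing harvest procedure is adopted unchanged.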